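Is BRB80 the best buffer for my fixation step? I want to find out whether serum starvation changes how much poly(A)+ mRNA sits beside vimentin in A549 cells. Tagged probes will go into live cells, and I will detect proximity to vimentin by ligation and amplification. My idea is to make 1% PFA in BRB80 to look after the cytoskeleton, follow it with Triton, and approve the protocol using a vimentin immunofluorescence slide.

BRB80 won't get you the signal that methanol and acetone do. In these cells, 1% PFA followed by Triton gives fewer mRNA-vimentin puncta than the solvents, whether you prepare it in BRB80 or PBS. Your test slide would not reveal the difference, since vimentin immunofluorescence is similar, as is probe volume. Approve the protocol on the ligation signal itself.

Allow 15 minutes for recovery after loading the probes, keeping each group in its assigned medium. Immerse the coverslips in −20 °C methanol for 10 minutes, transfer them to −20 °C acetone for 2 minutes, and rinse. Anti-tag and anti-vimentin at 1:1000 each are a reasonable start. Untagged probes should give next to nothing, and so should cells exposed to 6 mM acrylamide for 4 hours. Count puncta through whole-cell stacks and normalize to probe volume.

Some of the added signal may come from RNA precipitating onto filaments. Put both fed and starved cells through the same solvent steps, and report the fold change between them.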